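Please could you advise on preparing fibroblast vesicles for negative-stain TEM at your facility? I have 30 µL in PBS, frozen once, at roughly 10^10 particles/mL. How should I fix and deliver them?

Please keep the sample frozen and unfixed for now, and bring it on dry ice, provided it comes from uninfected cultures. The simplest route is to thaw it once on ice and fix it on the grid. Your 30 µL is plenty at about 5 µL per grid, 10^10 particles/mL is a workable starting concentration, and a single freeze is usually fine. Don't dilute it or try to pellet it.

If it has already thawed, keep it at 4 °C and bring it on wet ice within a day or two. For a longer wait, add an equal volume of 4% EM-grade paraformaldehyde in phosphate buffer, refrigerate it for up to a week, and don't refreeze it. This halves the concentration, so do it only if needed. If the cells were infected or virally transduced, tell us before sending anything, as inactivation must be agreed first.

For the grids, I'd adsorb 5 µL onto freshly glow-discharged carbon-coated copper for 5 to 10 minutes, fix with 1% glutaraldehyde for 5 minutes, rinse on several drops of water, and stain with 2% uranyl acetate for 30 to 60 seconds. The rinses matter because phosphate precipitates uranyl salts. If the first grid is sparse, we can adsorb for 20 minutes or apply the sample repeatedly. Mention any plans for immunogold labelling, since glutaraldehyde should then come after the antibodies.

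Use a labelled low-binding tube and include about 50 µL of the same PBS as a blank. Please also send the isolation method, how you measured the concentration and the size you expect. Residual precipitation polymer, sucrose or iodixanol can spoil staining and may need a cleanup first.

Expect many vesicles to look cup-shaped, which is a normal effect of drying. If you need native shape or a clear view of the bilayer, cryo-EM is better, but it usually needs a more concentrated preparation. Do confirm a delivery time before setting off.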